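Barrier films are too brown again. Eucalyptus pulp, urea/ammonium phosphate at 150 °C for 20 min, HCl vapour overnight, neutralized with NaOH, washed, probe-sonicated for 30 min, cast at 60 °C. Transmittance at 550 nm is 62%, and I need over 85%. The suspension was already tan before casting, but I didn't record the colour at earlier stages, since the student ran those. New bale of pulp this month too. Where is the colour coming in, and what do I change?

My best bet is the HCl step. As listed, your process carries urea and ammonium salts into hydrolysis, where released sugars can form brown products that darken further with NaOH. Undercured, unwashed pulp can even blacken irreversibly on contact with HCl gas, apparently from urea residues. Your 20 minute cure may leave some, though your tan could have another cause. Casting is not the main source, since the suspension was already tan.

Run a few grams each of old and new pulp, with and without washing after the cure, and photograph every stage. Then fix whichever step first shows colour:

1. If it appears during hydrolysis or neutralization, wash the cured pulp to below 50 µS/cm, try 4 to 6 hours of vapour, and rinse out the acid before neutralizing cold to pH 7. Immediate darkening in HCl points to undercuring. To skip the extra wash, cure until mass loss levels off, roughly two to three days at 105 °C, and test a pinch in HCl first.
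2. If it appears during curing, check for oven overshoot with a thermocouple and try 140 °C, confirming that the charge holds. Wash afterwards, since a cooler cure leaves more urea.
3. If only the new bale browns, suspect extra xylan or residual lignin. Extract with 5% NaOH for an hour at room temperature, or change bales.
4. If sonication adds colour, use ice and 10 minutes of pulses. Grey suggests an eroding tip.

To rescue this batch, try 1% hydrogen peroxide at pH 10 and 50 °C for an hour, then wash. Haze also lowers transmittance, so centrifuge out coarse fragments and compare films of equal thickness. A low reading at 800 nm too points to scattering.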